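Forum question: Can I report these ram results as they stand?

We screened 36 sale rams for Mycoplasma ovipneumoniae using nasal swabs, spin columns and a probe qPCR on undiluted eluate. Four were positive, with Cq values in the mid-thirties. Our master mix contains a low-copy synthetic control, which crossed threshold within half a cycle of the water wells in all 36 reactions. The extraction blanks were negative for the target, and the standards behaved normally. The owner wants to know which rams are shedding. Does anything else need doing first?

Best answer: Report the undiluted results, and keep using undiluted eluate for this batch.

The usual reason to hesitate is that sheep nasal swabs collect mucus, debris and host cells, and columns do not reliably remove whatever inhibits the reaction. An affected extract can read completely negative. When that is happening, testing everything again at 1:10 can reveal several times as many positives, because relieving more than about 3.3 cycles of delay outweighs having a tenth of the target.

Your synthetic control settles that question. It shared a well with each extract, including all 32 negatives, and amplified on time. Inhibition strong enough to hide positives should have delayed or erased it. With no delay to relieve, dilution would simply push your four weak signals about 3.3 cycles later, and you could lose some of them.

I would finish the job as follows.

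1. Inspect the four amplification curves and apply your normal acceptance criteria.
2. Record each sample's control Cq beside its target result, so that anyone can see why the negatives were accepted.
3. If you need loads, read them from the standard curve with no dilution correction, provided they fall within its quantifiable range.
4. If the assay is new to your lab, check a few positives and negatives by conventional 16S or nested rpoB PCR followed by sequencing. A 16S band alone could come from a related mycoplasma.
5. Report four rams with detectable nasal shedding and 32 with none detected.

That last wording matters because a nasal swab can miss a carrier even when the reaction works perfectly. If the owner later asks about carriage, nasopharyngeal swabs are the better sample. For the question you were asked, your plate is ready to report.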